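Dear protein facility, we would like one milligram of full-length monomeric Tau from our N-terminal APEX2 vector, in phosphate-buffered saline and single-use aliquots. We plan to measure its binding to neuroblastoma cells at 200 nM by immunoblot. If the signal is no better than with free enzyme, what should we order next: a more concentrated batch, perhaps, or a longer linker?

Both fallbacks leave a large attachment in the same place, and an attachment beside a working region can disable an otherwise sound protein. The TRPM2 channel, for example, reaches the membrane with a triple epitope tag but opens poorly, probably because the adjoining domain is disturbed. With your enzyme as the obstruction, successive batches could all fail, making the cells seem receptor-free.

N-terminal APEX2 does abolish Tau's detectable binding to these cells, probably by screening a binding region outside the heparin-binding repeats. Order the C-terminal fusion now. Titrate both orientations and free enzyme at equal molarities around 200 nM, for 30 minutes at 4 °C, then wash cold and blot. Continue with whichever shows dose-dependent binding above free enzyme.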